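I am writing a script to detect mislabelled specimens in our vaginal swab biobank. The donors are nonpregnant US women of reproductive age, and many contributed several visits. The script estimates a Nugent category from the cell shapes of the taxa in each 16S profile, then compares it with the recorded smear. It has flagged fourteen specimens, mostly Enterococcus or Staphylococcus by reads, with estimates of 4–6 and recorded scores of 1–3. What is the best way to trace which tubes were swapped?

Those flags are not good evidence of swaps. A score of 0–3 is the commonest result when either genus dominates. Your script awards four points for missing lactobacilli, but a small read fraction does not mean an absence of rods on the slide. Just one to four Lactobacillus-like rods per field score 2 when other scored forms are absent. That explanation is plausible but untested.

Replace the calculation with a lookup by subtype. Harmonize taxon names with VALENCIA, then compare each profile p with every reference centroid q using Σpq / (Σp² + Σq² − Σpq). Keep the best match and review low or close values. Do not merge the IV-C subtypes. Set the expected category to low for C2 (Enterococcus) and C4 (Staphylococcus), while tolerating higher individual scores.

These subtypes are rare, so check the lookup against your own blinded readings, counting donors as well as visits. For remaining mismatches, recount rods and cocci separately before investigating labels. Keep the fourteen specimens, since discarding them would selectively strip uncommon communities from your biobank.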